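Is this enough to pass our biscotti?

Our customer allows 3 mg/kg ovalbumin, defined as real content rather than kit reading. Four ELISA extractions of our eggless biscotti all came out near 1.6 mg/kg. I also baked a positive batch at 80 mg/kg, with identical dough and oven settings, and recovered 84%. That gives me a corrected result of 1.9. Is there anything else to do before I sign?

An ELISA can recover a much smaller share of baked egg at trace levels than at high ones, even with identical dough and repeatable results. Your 1.9 could really be around 4, so don't sign yet. A twofold error is plausible, although not established across kits and recipes. To find out, dose dough to give 0, 1.5, 3, 6 and 15 mg/kg after baking. Assay these with your biscotti and interpolate between the nearest readings. Pass the lot only if it reads below a separately prepared 3 mg/kg batch by more than your uncertainty.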